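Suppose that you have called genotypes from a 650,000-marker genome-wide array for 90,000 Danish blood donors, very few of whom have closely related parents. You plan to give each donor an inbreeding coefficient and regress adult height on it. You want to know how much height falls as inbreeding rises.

**Which coefficient should you use?**
Use F_ROH, the fraction of the genome in runs of homozygosity over 1.5 Mb.

**What goes wrong with the tuning-free F_UNI?**
Its slope shrinks to about var(F_ROH)/var(F_UNI) times the F_ROH slope, because homozygosity outside runs adds variance but little signal. Outbred groups like these donors show the widest gap.

**Labs report differing results, so how do you decide?**
Fit the coefficients separately and jointly with identical covariates. Expect that scaling, and little contribution from F_UNI jointly. Unless the donors' data clearly disagree, lead with F_ROH.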